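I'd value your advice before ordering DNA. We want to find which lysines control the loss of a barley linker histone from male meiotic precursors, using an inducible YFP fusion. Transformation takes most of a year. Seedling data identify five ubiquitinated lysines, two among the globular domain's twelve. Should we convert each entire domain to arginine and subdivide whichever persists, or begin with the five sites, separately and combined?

The two routes differ in how much they disturb the folded part of the protein. Any search that discards whole groups relies on a hit remaining visible among the other group members. When those members are alterations to the same molecule, they can interfere. They may, for instance, loosen its structure enough for it to be destroyed by other means, although that mechanism is only a suggestion.

On your first route, eleven extra globular replacements could hide the one that counts. You would see punctual disappearance, subdivide something else, and lose a year. I can't say that barley will do this, as the evidence comes from a single plant linker histone.

Take the second route. A lone substitution can preserve a histone that the full domain block fails to preserve, so a negative block would leave you needing the singles anyway. Order the five singles and the combined mutant, which puts only two changes in the fold and allows for redundant sites. Seedling evidence is good enough for ranking them.

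When the plants arrive, compare YFP levels with the wild-type fusion in young anthers, before degradation begins. Put little weight on the loss of any variant that starts out faint. Then record, line by line, the proportion of equally staged cells that remain fluorescent. If only the combined mutant persists, test smaller combinations of its five sites.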